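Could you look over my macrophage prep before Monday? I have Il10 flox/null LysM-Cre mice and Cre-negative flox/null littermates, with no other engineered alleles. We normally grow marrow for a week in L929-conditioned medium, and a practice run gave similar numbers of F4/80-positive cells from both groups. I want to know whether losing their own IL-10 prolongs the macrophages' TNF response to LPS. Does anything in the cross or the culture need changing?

Keep both as they are. A flox/null cross becomes a concern when progenitors need the targeted gene to survive. With Casp8, for example, needing only one excision may kill early myeloid cells and leave a culture of cells that escaped deletion. There you would use flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF, without blocking necroptosis. That recipe needs a pilot for yield and deletion, since labs' results are mixed and the explanation is untested.

Your target is Il10, which marrow does not need to make macrophages. Early loss should not select for escapers, so the null allele offers its usual benefit of more complete deletion.

1. Grow both genotypes in the same batch of L929 medium.
2. Replate equal numbers on day 6.
3. Confirm excision by PCR, and check for loss of secreted IL-10 after LPS.
4. Stimulate on day 7, and measure TNF over 24 hours alongside untreated wells.

Compare the time courses with each mouse as one replicate, remembering that your controls carry one working Il10 copy.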